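Can a cautious filter make an answer worse? Geneticists estimating adaptation often exclude very common variants. Without recombination, however, those variants include mildly harmful mutations carried along by beneficial ones. Excluding them hides this hitchhiking and exaggerates adaptation. A filter distorts whenever its rejects carry information that the remainder lacks.

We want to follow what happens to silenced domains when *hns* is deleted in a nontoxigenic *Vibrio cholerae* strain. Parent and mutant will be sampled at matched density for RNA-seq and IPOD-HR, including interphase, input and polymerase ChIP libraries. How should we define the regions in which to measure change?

Defining regions is another act of selection, so consider what it might exclude.

- The frequency window corresponds to keeping only interphase-enriched DNA.
- The excluded variants correspond to bound DNA that is poorly recovered.
- Overlooked hitchhiking corresponds to overlooked silencing, making H-NS seem unimportant.

The shared feature is selection, and the direction here is a fact about *V. cholerae*. Its AT-rich, acquired H-NS regions often show sustained depletion, probably through partitioning elsewhere, whereas positive domains are GC-richer and enriched for metabolic functions.

Define domains of both signs in the parent, thresholding each direction separately. Retain negative ones only when depletion precedes polymerase subtraction. Hold those boundaries fixed in the mutant, where losing a protein that causes depletion should raise the score. Judge derepression by increased polymerase occupancy and transcripts, domain by domain, because only some may respond.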